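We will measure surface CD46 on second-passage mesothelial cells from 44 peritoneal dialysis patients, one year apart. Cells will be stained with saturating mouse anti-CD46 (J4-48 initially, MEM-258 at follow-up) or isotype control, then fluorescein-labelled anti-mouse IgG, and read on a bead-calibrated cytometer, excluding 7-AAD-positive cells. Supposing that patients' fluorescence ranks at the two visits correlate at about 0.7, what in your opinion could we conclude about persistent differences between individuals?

I start with the antibodies, since the clone changes along with the visit. J4-48 and MEM-258 may differ in epitope, affinity and how much secondary antibody they recruit, and beads will not correct for that. But at saturation, I expect each signal to rise with the amount of CD46, and a change of scale shared by all patients leaves ranks untouched. To disturb the ranks, one clone would have to recognise some patients' CD46 differently. The common isoforms vary mainly in the membrane-proximal region and cytoplasmic tail, while retaining the four outer domains that these antibodies recognise, so a large effect seems unlikely. Such disagreement would also tend to weaken the correlation, rather than manufacture one of 0.7.

Next I consider what else the handling does. Detachment can trim surface proteins, and antibody cross-linking can internalise CD46 in warm cells. With consistent harvesting and cold staining, I expect mostly shared bias or noise. Two passages may erase some of the dialysis environment's influence, which limits the finding to cultured cells but would not itself produce agreement a year apart.

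Could something other than CD46 be the stable feature? The secondary antibody can stick nonspecifically, and mesothelial cells autofluoresce in the fluorescein channel. Those differences would have to rival the variation in a normally strong CD46 signal, and the isotype control would expose them. Dead, sticky cells are already excluded by 7-AAD.

I would conclude that patients show moderately strong, persistent differences in surface CD46 per cultured mesothelial cell over a year. With 44 patients, a rough 95% interval for the correlation is 0.5 to 0.8. The antibody switch prevents a claim that absolute levels rose, fell or stayed constant, and persistence does not establish a genetic cause, but the conclusion about relative standing holds.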